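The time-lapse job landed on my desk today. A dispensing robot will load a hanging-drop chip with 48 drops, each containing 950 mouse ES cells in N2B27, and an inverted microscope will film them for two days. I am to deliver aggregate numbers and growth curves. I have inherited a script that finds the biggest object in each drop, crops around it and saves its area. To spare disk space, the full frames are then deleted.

Before reusing this script, I need to ask whether a drop will really contain one object. That would be reasonable with serum and LIF, or with N2B27 in round-bottomed wells. Our chip still suspends the cells in N2B27 drops, so I should anticipate several aggregates of different sizes, however precisely the robot dispenses. Keeping only the biggest would return 48 by construction and make the population look larger-bodied and more even than it is. It would also credit 950 starting cells to an aggregate that received only a share.

I will keep the full frames and segment every aggregate, recording its drop of origin. Any merger needs a flag so that I do not read it as growth.

I have only thin, qualitative grounds for predicting numbers, and none from this chip. I will run about ten drops first, count them by eye at two days, and pick the magnification and minimum object size from those images. Their mean count times 48 gives me a check on the script. My report will show each drop's count and all the sizes.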